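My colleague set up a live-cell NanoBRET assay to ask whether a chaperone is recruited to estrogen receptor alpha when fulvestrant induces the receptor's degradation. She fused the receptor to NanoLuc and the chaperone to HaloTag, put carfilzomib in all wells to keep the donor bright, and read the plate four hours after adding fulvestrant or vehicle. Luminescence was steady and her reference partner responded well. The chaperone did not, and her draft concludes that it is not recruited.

The plate supports a narrower statement, which is that recruitment was undetected with the proteasome blocked. Such a block can diminish a true interaction while the bait and another partner look better than ever. Any such change happens inside the cell, so an optical assay is as exposed as a pull-down. Equal dosing across wells does not solve it, because the fulvestrant response may be the very thing suppressed.

She should first read carfilzomib-free wells every few minutes after fulvestrant, following donor brightness and both partners. From that, she can pick an early window with adequate counts, accepting some receptor loss and plating more cells if necessary. She should then run vehicle and fulvestrant, each with and without carfilzomib, on one plate. The quantity to compare is acceptor emission divided by donor emission, minus the same ratio from wells lacking HaloTag ligand.

The chaperone may still prove negative, as the concern rests on scant evidence from a different protein. Carfilzomib remains suitable for asking whether receptor loss requires the proteasome.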